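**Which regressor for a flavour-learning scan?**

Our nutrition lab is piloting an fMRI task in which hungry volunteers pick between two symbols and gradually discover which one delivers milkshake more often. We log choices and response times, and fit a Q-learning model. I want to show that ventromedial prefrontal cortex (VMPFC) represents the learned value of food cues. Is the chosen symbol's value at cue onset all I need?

**Best answer**

You also need confidence. It grows with chosen value and correlates with VMPFC activity, so your regressor could take credit for it. Response times are no substitute for asking.

After every choice, before any milkshake arrives, have volunteers rate the probability that they picked the better symbol (50–100%). Z-score ratings and chosen values within participant and run, then enter both as cue modulators in one general linear model, with serial orthogonalisation off. In an independent VMPFC mask, compare their coefficients with a paired t-test. Claim value coding beyond confidence only if value remains significant.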